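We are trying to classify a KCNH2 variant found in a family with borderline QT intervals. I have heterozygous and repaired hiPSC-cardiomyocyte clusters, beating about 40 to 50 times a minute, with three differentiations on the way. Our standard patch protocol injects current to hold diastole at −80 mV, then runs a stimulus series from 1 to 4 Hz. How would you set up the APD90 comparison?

I would drop the holding current and add an unpaced recording at the start. If this variant speeds hERG closure, its effect may depend on the membrane creeping upwards late in diastole. Holding the voltage removes that difference, and pacing can pre-empt it.

Let each cluster beat undisturbed for 1–2 minutes. Next, give 3 ms pulses at 1.2–1.3 times threshold for a minute at 1 Hz, and go slower in clusters that allow it. Name spontaneous and 1 Hz APD90 as your two endpoints beforehand, using a threshold of 0.025 each. Run the fast series last and count capture failures, since these preferentially remove long action potentials.

In both modes, average at least ten consecutive steady beats, adding APD20, upstroke velocity and the voltage immediately preceding each beat. That take-off voltage can differ even when maximum diastolic potential matches.

Do not dismiss prolongation seen only without pacing. Check whether the affected line is slower, and match cycle lengths if so. The explanation remains provisional, so follow up with hERG deactivation measurements.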